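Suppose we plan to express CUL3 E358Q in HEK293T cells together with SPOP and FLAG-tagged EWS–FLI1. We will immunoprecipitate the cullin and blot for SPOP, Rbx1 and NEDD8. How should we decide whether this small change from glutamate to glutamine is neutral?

These bands arise from assembly and neddylation, whereas degradation also requires substrate capture and ubiquitin transfer. Thus E358Q gives normal bands yet fails to lower EWS–FLI1. It also weakens SPOP–substrate binding, which may be why.

At steady state, abundance equals synthesis rate divided by the degradation rate constant. A limiting defect in either capture or transfer therefore raises abundance, while binding reports capture alone.

So compare variant with wild type for substrate abundance, at matched, nonsaturating doses without proteasome inhibitor, and for SPOP–substrate binding, at equal substrate input. Reject neutrality if the variant reproducibly leaves more substrate.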